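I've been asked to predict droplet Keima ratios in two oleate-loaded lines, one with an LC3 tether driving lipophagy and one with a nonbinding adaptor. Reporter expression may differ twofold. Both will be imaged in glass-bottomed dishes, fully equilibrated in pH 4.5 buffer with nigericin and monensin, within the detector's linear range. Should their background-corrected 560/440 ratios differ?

Unequal expression is the obvious worry, but it cancels in a ratio of two linear signals.

What makes me pause is that the manipulation targets the organelle that normally switches the reporter. If a treatment hampers the switching, the signal drops regardless of what has arrived. Forced lipid delivery probably does this by weakening lysosomal acidification, which would make the tethered line read too low.

But that requires lysosomes to be setting their own pH. In these dishes the ionophores and buffer set it everywhere, around free and engulfed droplets alike. How well a lysosome acidifies cannot enter into the result, which is also why this measurement says nothing about delivery.

I expect essentially the same high ratio in both lines. I'll use identical settings and record it as the ordinary pH 4.5 calibration point.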